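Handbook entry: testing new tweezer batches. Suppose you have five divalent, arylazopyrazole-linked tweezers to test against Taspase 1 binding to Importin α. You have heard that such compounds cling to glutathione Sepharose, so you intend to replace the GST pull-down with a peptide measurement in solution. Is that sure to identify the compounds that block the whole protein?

No. Fluorescence anisotropy is workable and your best bet, but it has not been shown to predict full-length inhibition better.

1. Incubate bait-free beads and prey with solvent or each compound at assay concentration, then wash. Most of these tweezers stick, and lasting yellow colour or compound-dependent prey retention disqualifies the pull-down for that compound.
2. Titrate Importin α into 50 nM Cy5-labelled Taspase 1 loop in PBS at 25 °C, with solvent and free-dye controls. This gives the uninhibited KD.
3. Preincubate fresh peptide with 20 µM compound for a fixed time. Bench experience is that tweezers cannot displace a tight, preformed complex.
4. Titrate to saturation, holding peptide and compound concentrations constant. Record intensity, because tweezers quench the label and quenching alone does not show competition.
5. Fit the quadratic binding equation and divide apparent by uninhibited KD. Treat unresolved shifts as ties.
6. Take the largest reproducible shift into a resin-free test with full-length protein, since a dilute peptide may be easier to block. Call the compound an inhibitor of the whole protein only once it passes.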